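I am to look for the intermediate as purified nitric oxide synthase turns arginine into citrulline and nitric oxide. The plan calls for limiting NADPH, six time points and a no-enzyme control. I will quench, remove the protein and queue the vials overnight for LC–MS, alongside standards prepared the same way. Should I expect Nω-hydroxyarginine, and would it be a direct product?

I will be inferring a sequence from samples that have waited, and decay can fill a vial with compounds no enzyme made. With an arginine oxygenase that makes Nδ,Nω-dihydroxyarginine, that matters: the product probably sheds a hydroxyl unaided, leaving a false intermediate. There I would age and reanalyse the protein-free sample to see what grew.

But that route needs a supply of dihydroxyarginine, and my enzyme provides none. Its second oxidation gives citrulline and nitric oxide, and citrulline does not turn back into hydroxyarginine on standing. Direct Nω hydroxylation is its established first step.

I expect citrulline and probably a modest Nω-hydroxyarginine peak. I will run the plan as written, match that peak to its standard and assign it as the enzymatic intermediate.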